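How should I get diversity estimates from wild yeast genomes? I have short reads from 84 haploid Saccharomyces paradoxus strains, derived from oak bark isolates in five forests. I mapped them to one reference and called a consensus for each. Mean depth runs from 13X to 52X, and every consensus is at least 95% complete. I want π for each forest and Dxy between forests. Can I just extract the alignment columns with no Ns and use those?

**Best answer:** Keep those incomplete columns, and be selective about strains. Shallow genomes tend to look too much like the reference, even when nearly complete. Deleting every column with an N can seem to cure this, but variable positions fail most often, and you have 84 chances of failure at each. You could lose most of your polymorphism and keep mainly reference-like sequence.

Mask unreliable calls within each strain. For each pair, divide differences by positions called in both, counting invariant ones. Plot each strain's depth against its distance to the reference and its mean distance to a fixed panel about equally related to all five forests. Put your minimum depth where the curves level off.

Among strains above it, average distances within forests for π and between forests for Dxy, by chromosome. If a forest has fewer than two qualifying strains, report its π divided by that of equally shallow strains from one well-sampled forest, over the same regions. Finally, replot to check that any remaining slope is small beside your forest differences.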